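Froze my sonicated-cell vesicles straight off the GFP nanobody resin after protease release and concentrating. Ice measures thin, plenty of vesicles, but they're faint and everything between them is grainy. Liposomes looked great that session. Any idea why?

Most likely there is something in solution with the vesicles, and I would add size exclusion before freezing. Protease, cleaved fragments and contaminants can remain even after extensive washing, and a 100 kDa filter can concentrate them along with your sample. That probably explains the grainy background and poor contrast in thin ice. The good liposomes argue against a microscope or freezing problem.

The likely causes, in order, are these.

1. Soluble protein has carried over. A sizing column holds back small material while the vesicles run in the void. Pelleting at about 100,000 g for 45 to 60 minutes and resuspending gently is a fallback, with some risk of clumping. Next time, wash thoroughly and use less protease, but keep the column.
2. The buffer contains glycerol or sucrose, perhaps from the protease stock or lysis buffer. Even a few percent reduces contrast, and early bubbling in the beam is a clue. Exchange into something plain, such as 20 mM HEPES pH 7.5 with 150 mM NaCl.
3. Sonication has left nucleic acid or ribosomal debris. Look for strands or dense particles about 25 nm across, and a strong 260 nm absorbance in the vesicle-free liquid. Treat with Benzonase and 1 to 2 mM magnesium before binding, and include a wash with 300 to 500 mM salt.

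The quickest test is to pellet a small aliquot and run the supernatant and pellet on a gel beside your protease. A protein-rich supernatant points to the first cause. If it is clean, freeze your good liposomes in the concentrator flow-through, where faint membranes would implicate the buffer.

If you have sample left, I would simply run the column in plain buffer at 4 °C, since that tackles the first two causes together. Spin 0.5 ml at 10,000 g for 2 minutes and load onto a Superose 6 Increase 10/300 (Sepharose CL-4B or qEV are alternatives). Pool the void peak, typically at 8.5 to 9 ml on the Superose, and check later fractions if recovery is poor. Concentrate to about 30 µl and freeze immediately. The gain may vary, so compare with pre-column sample at similar vesicle concentration and ice thickness. If the cleaned vesicles are too dilute, apply sample two or three times before the final blot, or use graphene oxide or thin continuous carbon to capture them.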